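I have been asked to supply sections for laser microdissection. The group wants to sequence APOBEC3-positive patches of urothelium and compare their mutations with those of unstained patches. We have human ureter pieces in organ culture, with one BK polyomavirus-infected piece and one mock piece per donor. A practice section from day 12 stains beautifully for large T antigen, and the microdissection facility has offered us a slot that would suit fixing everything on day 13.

The sequencing depends on having stained patches to cut, and on day 13 I would probably have almost none. The practice section only tells me that infection took. Intact urothelium can be full of large T antigen and VP1 at two weeks with barely any APOBEC3, which appears once infected cells are being damaged and pushed out.

I will move the booking and fix both pieces at about day 21. Plenty of infected cells should remain. Before dissecting, I will check several levels for nuclear inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise intact surface.

My guide sections need APOBEC3 and VP1 together. Most of my targets will be virus-negative cells beside extrusion sites, so I will collect those separately from infected, distant and mock cells.

The evidence for this date is thin, so I will inspect the first donor promptly. Viral protein without extrusion or APOBEC3 means waiting longer with subsequent donors, provided mocks stay healthy. Ruined epithelium means stopping sooner. Staining will locate the protein, but whether those cells carry extra mutations remains a question for the sequencing.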